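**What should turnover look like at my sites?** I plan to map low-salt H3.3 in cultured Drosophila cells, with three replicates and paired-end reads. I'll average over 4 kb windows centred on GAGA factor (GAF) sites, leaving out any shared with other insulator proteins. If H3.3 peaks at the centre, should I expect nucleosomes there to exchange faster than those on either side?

**Best answer:** You are inferring a rate from an amount, which is risky because amounts depend on departure as well as arrival. A metabolite can even fall inside drug-treated cells while rising outside, possibly because it is exported.

For that to fool you, H3.3 would have to accumulate where replacement is slow. This may happen at H3K27me3 boundaries bound by the insulator protein dCTCF. There, low-salt H3.3 peaks while turnover measured by labelling new histones drops below that of adjacent chromatin.

Your windows, however, are centred on GAF sites, where H3.3 and measured turnover rise together in cultured fly cells. So yes, expect faster exchange. Run your three replicates, compare the centre of the averaged profile with its flanks, and read the peak in the usual way.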